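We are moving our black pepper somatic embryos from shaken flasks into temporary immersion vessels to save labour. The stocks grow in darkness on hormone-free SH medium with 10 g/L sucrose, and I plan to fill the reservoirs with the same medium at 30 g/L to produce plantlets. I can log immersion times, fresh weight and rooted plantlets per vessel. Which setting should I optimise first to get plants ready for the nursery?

Best answer: Start with what goes in the reservoir. Use full-strength, hormone-free SH, pH 5.8, with 30 g/L glucose and no sucrose.

The sugar that black pepper embryos receive during conversion largely decides their root quality. On sucrose they keep proliferating and form glassier plantlets with feeble taproots. Your fresh weights and rooted counts could look excellent while roughly half the crop is destined to die after potting. Glucose produces stout, branching taproots that can usually go straight into soil with very few losses.

This advice rests on flask culture in one laboratory, so confirm it in your equipment. Give at least three vessels each sugar, on an identical immersion schedule. Refill after 15 days, then grade root thickness, branching and glassiness at about 30 days. Plant into equal parts sand and potting soil, under moist clear bags for 15 days. Judge each vessel by established plants divided by starting embryos, and only then tune the timer.

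Keep your dark stocks on 10 g/L sucrose, because 3% glucose suppresses multiplication.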